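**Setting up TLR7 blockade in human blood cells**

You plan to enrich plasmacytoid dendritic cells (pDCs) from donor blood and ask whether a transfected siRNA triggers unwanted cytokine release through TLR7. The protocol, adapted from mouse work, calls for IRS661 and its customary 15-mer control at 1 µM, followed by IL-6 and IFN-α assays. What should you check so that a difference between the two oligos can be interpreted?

**Possible fault:** The control may be active. In mouse bone marrow-derived pDC cultures, 1 µM of the 15-mer induces IL-6 and some IFN-α unaided, and it increases IL-6 responses to influenza or polyU. Whether human cells respond likewise is an open question. If they do, IRS661 will look more effective than it is.

**Checks that fall short:** Agonist-driven IFN-α hardly moves at this dose in mouse cultures, so a normal value cannot clear the control. Reordering is no dependable cure, because even endotoxin-free material stimulates.

**Procedure:**

1. Obtain a fully phosphorothioated scramble of IRS661 and use it at the inhibitor's molarity. It also needs validating in human cells.
2. Treat each donor's cells with vehicle, the 15-mer or the scramble, with and without siRNA.
3. Put transfection reagent in the siRNA-free wells too.
4. At 24 hours, measure IL-6, IFN-α and any other planned endpoint.

**Action:** Replace a control that stimulates. If it inhibits, replace it or retest with both it and IRS661 at a lower dose. Proceed only with one that matches vehicle throughout.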